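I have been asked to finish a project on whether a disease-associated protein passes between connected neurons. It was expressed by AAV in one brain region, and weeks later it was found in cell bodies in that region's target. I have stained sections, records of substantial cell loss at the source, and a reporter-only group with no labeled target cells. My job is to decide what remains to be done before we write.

The cell loss changes how I read everything else. Vector particles may travel down axons and escape when terminals die. Target neurons could then be transduced and make the protein themselves. I have to treat that as a leading explanation, possibly for all the labeled cells.

Does the clean reporter group at least make protein transfer more likely? No. Those axons never degenerated, so I would expect a clean target under either explanation. Raising the reporter dose would still test only intact axons.

I will start by identifying one toxic and one subtoxic dose. Survival is 100 times the source neuron count on the injected side divided by that on the opposite side. I also need a terminal marker specific to this pathway, because sprouting could make a general synaptic marker look normal.

Then I need four groups: each dose, reporter alone, and reporter with the toxic dose. That last group is the essential missing piece. Capsid, promoter and survival time must agree throughout, and total particles must agree between the reporter groups.

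If reporter reaches target cells only when the pathway dies, I will call the spread nonspecific and suspect released vector. If the pathway dies and sensitive staining finds only our protein there, transfer gains support.

The evidence for vector release is indirect, and cells might take up spilled reporter protein. So I will check for transgene RNA in situ and for vector genomes in isolated target cells, since bulk tissue includes incoming axons. Finding protein with neither would support transfer.

Any treatment effect must be read beside survival, because protecting axons could reduce vector escape.

Today I can write only that target neurons contained the protein after degeneration, and that either protein or vector may have moved. None of this disproves propagation in disease or applies to vector-free models.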